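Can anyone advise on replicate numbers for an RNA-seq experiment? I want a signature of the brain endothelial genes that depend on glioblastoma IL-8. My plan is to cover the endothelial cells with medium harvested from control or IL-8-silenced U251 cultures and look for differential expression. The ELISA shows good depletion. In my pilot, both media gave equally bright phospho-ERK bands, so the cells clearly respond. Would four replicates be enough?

Settle the dose before paying for libraries. Equally bright bands despite good depletion suggest that both media may be driving the cells to their ceiling, with residual IL-8 and other secreted factors supplying ample stimulus. You could get a nearly empty gene list, and extra replicates would do little to help.

Make a series of control medium in serum-free medium: undiluted, 1:5, 1:20, 1:50 and 1:100, extending it until the response drops. Run knockdown medium alongside. Measure phospho-ERK at 5 minutes, and also a few responsive transcripts by qPCR at your intended harvest time, since each readout has its own plateau. Choose a dilution where the control transcripts sit just under their maximum and well above baseline. Around 1:20 is a reasonable first try, but it comes from acute readouts in one cell pairing.

Fix that dilution for both arms of every independent replicate. Include a second siRNA and a rescue with recombinant IL-8 restored to the diluted control concentration. Describe the signature as IL-8-dependent at that dilution, and report your undiluted pilot too.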